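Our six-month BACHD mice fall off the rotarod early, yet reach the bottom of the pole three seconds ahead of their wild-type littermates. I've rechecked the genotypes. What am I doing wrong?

Probably nothing. BACHD mice can descend faster than wild-types from about two to twelve months despite poor coordination, so both results may reflect the same impairment. They may be sliding, braking poorly or hurrying to escape the height. The cause is unsettled and results vary between labs, so check on your own pole.

The quickest check is to film a few mice of each genotype from the side and watch in slow motion. A controlled descent has a full turn followed by head-first stepping. Look for slipping paws, dragging hindquarters, sideways descents or a drop near the bottom. If they slide, wrap the pole in cloth tape or gauze, and let it dry after cleaning. About 50 cm tall and 1 cm across is usual, with the base in the home cage.

Your timing may also reward failure, since a mouse that skips the turn saves several seconds. Record starting latency, turning and descent separately, and score slides, falls and failed turns as outcomes of their own. Either report the proportion of failed trials by genotype alongside times for clean descents, or assign failures a preset maximum, such as 60 seconds, and analyze by ranks. Simply discarding them hides the deficit.

If both groups climb properly, see whether the wild-types are pausing to explore. Two training days of three to five trials usually reduce this. Then run five test trials at least 30 minutes apart, scored blind to genotype. If the gap persists, report it alongside the errors and rotarod deficit.

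Weigh the mice on test day, too, because BACHD mice run heavy and that can shorten rotarod latency, though weight alone is unlikely to explain the fast descent. Plot both measures against weight within each sex and genotype, and include it as a covariate, bearing in mind that the adjustment is unreliable if the groups barely overlap.

If they still slide on a grippy pole, switch to counting hindfoot slips on 12 mm and 6 mm beams. Rely on the slips, since they may cross faster too.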